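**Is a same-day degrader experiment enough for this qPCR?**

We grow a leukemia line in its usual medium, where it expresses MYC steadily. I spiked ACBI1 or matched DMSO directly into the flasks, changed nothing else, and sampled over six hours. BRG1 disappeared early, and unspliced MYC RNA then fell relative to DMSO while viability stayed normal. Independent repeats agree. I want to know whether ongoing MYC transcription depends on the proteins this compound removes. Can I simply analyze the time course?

**Best answer**

The detail that matters is that your cells stayed in the same medium and received no inducing signal. You are measuring maintenance of transcription that was already running, so compound addition is the right time zero.

Dosing in advance matters when a cue launches a brief decision, as at the start of stem cell differentiation. If degrader and cue arrive together, cells may respond while some protein remains, or before their chromatin reflects its loss. A real requirement can then be missed despite days of treatment. Your flasks have no such event for depletion to get ahead of.

Analyze them as planned. At each time, subtract the Ct of a stable reference from the Ct of unspliced MYC. Subtract the matching DMSO value to get ΔΔCt, and calculate relative expression as 2^(−ΔΔCt), provided both assays amplify efficiently. Include controls without reverse transcriptase, since intronic primers also detect genomic DNA.

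The decline supports a continuing requirement for the compound's targets. ACBI1 removes SMARCA2 and PBRM1 too, so attributing it specifically to BRG1 needs a selective perturbation.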